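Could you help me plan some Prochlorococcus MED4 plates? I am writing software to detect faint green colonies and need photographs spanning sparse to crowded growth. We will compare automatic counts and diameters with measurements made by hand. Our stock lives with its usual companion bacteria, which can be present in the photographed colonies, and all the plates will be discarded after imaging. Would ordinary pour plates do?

Yes, they would. The difficulty with pour plates comes when someone wants a pure culture from a mixed stock, because heterotrophs often travel with the picked colony. Some strains can then be cleaned by growing them on a filter above helper-seeded agar. You only need visible colonies, and companions within them do your project no harm. Besides, MED4 grows in pour plates and fails on filters over Henriciella.

Here is how I would proceed.

1. Start with an exponentially growing stock and count the chlorophyll-containing cells by flow cytometry. Leave the companion bacteria in.
2. Melt low-melting-point agarose at 0.3% in seawater and supplement it with Pro99 nutrients, 6 mM bicarbonate and 1 mM freshly made sulfite.
3. Set up a broad tenfold dilution series, with a few plates for each level. That should cover your range of crowding without your having to predict what fraction of cells will grow.
4. Cool the agarose to about 30°C, gently mix in each dilution and pour. Use the same volume throughout so that the depth is consistent between images. Pour a cell-free plate for background photographs too.
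5. Once the gel has set, seal the dishes and keep them upright at the stock's normal temperature under modest light. Carry them level, as the gel is very soft.
6. Inspect them weekly, expecting colonies to take several weeks. Keep the sparse plates even if the crowded ones are ready earlier.
7. Photograph with fixed lighting and a scale bar. Colonies will lie at different depths, so check the focus, and mark only green ones in your manual reference counts.

You have no need to screen or replate these colonies. Go ahead with the pour plates.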